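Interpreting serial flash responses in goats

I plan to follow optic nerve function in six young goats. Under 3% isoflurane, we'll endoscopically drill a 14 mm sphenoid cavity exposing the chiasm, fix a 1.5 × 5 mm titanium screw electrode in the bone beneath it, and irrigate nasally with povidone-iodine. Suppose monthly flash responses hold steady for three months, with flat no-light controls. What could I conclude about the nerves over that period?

If steady recordings were to mislead you, the likeliest route would be something that also disappears without light, namely the retinal response. It can persist after optic nerve damage, and your no-light controls cannot identify it. To conceal a failing nerve, though, it would have to dominate the trace. Your screw sits directly beneath the chiasm and centimetres from the eyes, so that is unlikely provided the reference is well away from the orbits. Comparing the waveform once with a corneal electroretinogram would help confirm this.

The other blind spot is injury from drilling or from the screw before your first recording. However, the screw is anchored in bone, titanium is well tolerated, and exposing the chiasm does not require entering it. Substantial axonal injury would usually give a poor initial response or changes over the following weeks, while continuing compression should reduce amplitude or delay the peak. Three steady months argue against ongoing damage, although a small, fixed surgical loss could go unnoticed. Preoperative and follow-up pupil responses or retinal OCT would address that separate question.

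With comparable anaesthetic depth and light adaptation at each session, you could reasonably conclude that flash-driven conduction to the chiasm remained stable over those three months, with no detectable progressive harm from the implant. Stimulate each eye separately if you want to say that of each nerve. The conclusion concerns overall function relative to your first postoperative recording, and does not require that every fibre survived.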